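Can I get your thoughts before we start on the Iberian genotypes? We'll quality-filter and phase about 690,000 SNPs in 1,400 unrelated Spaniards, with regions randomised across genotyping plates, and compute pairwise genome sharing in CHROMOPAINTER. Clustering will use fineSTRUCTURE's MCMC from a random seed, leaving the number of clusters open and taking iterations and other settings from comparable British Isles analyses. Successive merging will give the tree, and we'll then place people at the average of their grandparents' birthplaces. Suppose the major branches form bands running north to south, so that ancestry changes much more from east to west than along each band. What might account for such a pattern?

Let's start with what a band means: people far apart along it share more haplotypes than people a similar distance apart across it. Before reaching for history, we should ask whether our handling could draw that shape.

Plate effects can create apparent genetic groups, but we have randomised regions across plates, so those groups would be scattered over the map. Phasing and painting never see the birthplaces. Averaging grandparents' coordinates does have a side effect, since it can put someone of mixed regional origin where none of their family lived. That mostly blurs boundaries, and would hardly create several parallel bands. We can sharpen the picture by plotting people whose grandparents were born close together.

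Then we have the random search. Settings borrowed from Britain don't guarantee convergence, and a poorly mixed chain could change small clusters or the order of some merges. To explain our result, though, it would have to invent major branches that line up geographically without knowing any geography. That is very unlikely. Agreement with a second seed and visible blocks in the coancestry matrix are sufficient routine checks.

So we should read the bands as real structure, reflecting more gene flow north to south than east to west. The likeliest explanation is the medieval Reconquista and accompanying resettlement. Already differentiated northern populations expanded southwards in roughly parallel corridors, Galician-Portuguese in the west, Leonese and Castilian further inland, and Aragonese and Catalan in the east. Settlers carried their ancestry south and mixed with local people, while political and linguistic boundaries limited marriage across corridors. The peninsula's languages form similar bands. The pattern alone gives neither date nor direction, so we would next compare its boundaries with historical frontiers and language maps, and ask whether shared segment lengths fit movement roughly 500 to 1,100 years ago.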